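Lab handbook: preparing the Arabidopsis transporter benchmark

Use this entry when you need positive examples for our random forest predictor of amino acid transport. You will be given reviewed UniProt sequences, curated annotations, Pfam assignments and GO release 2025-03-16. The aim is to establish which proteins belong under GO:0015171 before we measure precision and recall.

1. List GO:0015171 and its is_a descendants, and read the contributing definitions. Evidence filters cannot detect incorrect links.
2. Delete GO:0004970 and its entire subtree. This release misfiles those glutamate-gated ion channels, admitting AtGLR3.3.
3. Match direct annotations to the remaining terms, because propagated labels may preserve the error. Keep proteins with separate, valid support.
4. Review members by family and domain, since other branches are not guaranteed sound. Investigate oddities before removing them.
5. Save the corrected labels even though accuracy will change little, because the benchmark should contain real transporters.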